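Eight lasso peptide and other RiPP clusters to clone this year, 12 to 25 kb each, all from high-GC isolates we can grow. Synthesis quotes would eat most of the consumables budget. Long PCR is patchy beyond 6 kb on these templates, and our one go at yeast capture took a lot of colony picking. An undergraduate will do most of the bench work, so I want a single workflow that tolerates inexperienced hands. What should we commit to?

Commit to overlapping PCR fragments of 4 to 5 kb, joined by Gibson-type assembly and transformed into E. coli. That stays within your reliable PCR range, needs only three to six pieces per cluster and lets a student check each step on a gel. RiPP clusters also rarely have the long repeats that upset assembly.

Use one integrative, conjugative vector suited to your host, and prepare a single linearized batch. Design 40 bp overlaps in unique, lower-GC stretches. Amplify with Q5 plus GC enhancer, gel purify, and assemble about 0.05 pmol of each piece with HiFi mix for an hour at 50°C. Electroporate DH10B, screen 8 to 12 colonies and send two for whole-plasmid sequencing, since PCR errors will occasionally appear.

Efficiency falls beyond four or five inserts, so build the largest clusters as two sequenced halves, with rare restriction sites for releasing and joining them. Split any stubborn amplicon in two, or synthesize just that piece. If an assembly fails twice, put the same fragments and a yeast shuttle backbone into yeast by lithium acetate transformation, which gives far more positives than genomic capture.

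Before ordering primers, review the boundaries, because lasso clusters often need under 10 kb. Have the student take the smallest one all the way through first, then batch the rest.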